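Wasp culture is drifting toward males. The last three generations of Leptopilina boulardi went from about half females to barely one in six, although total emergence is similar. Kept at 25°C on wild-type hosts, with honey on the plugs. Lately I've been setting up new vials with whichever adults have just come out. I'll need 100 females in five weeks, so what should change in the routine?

Your females are probably going in unmated, and unfertilized eggs become males. Males also emerge a day or two earlier, so the first adults out make poor founders.

Pool wasps across the whole emergence period and hold both sexes together on honey for three days. Then put about ten females and five males on plenty of second instar hosts for 24 to 48 hours.

A generation takes about three weeks at 25°C, so you have one reliable round. Set up ten to twelve vials in seven to ten days, aiming for 600 offspring so that even the current ratio gives you 100 females.

If well-mated females still produce mostly sons, check for incubator overheating, which can sterilize males. Request a backup culture now, while there's time.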